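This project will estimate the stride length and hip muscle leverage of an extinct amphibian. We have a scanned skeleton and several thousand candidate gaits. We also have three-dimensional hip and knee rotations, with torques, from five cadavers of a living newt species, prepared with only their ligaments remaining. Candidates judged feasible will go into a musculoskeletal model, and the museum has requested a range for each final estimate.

Both estimates depend on which gaits survive screening. Deleting everything outside the cadaver envelope could remove realistic, strongly extended postures, shortening the estimated stride and changing the leverage. Living amphibians can walk roughly 20° beyond such limits, and specimens can differ by about double that. Support for these magnitudes is slight, so neither will become a cutoff.

**Primary reference.** We will obtain whole-stride bone poses from walking newts, by biplanar X-ray video if possible, and test those poses on the fossil. Candidates will be judged chiefly against them, because walking may occupy a small, off-centre part of the passive range and spill over its edge. These recordings will also show any overshoot in our own analogue.

**Cadaver audit.** For every specimen, we will report excursions, endpoints, and the two accompanying rotations at each endpoint. Near contested poses, we will review sample density and final torque. Sound specimens will be retested at greater loads, omitting trials with tearing or slackening.

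**Size of departures.** Each candidate rotation matrix A will be scored by its minimum arccos((trace(AᵀB) − 1)/2) over cadaver matrices B. Scoring each cadaver against the other four will indicate ordinary individual variation, but cannot detect margins missed in all five. Even unbiased testing leaves a one-in-six chance that another animal passes a given maximum.

**Exclusions.** We will remove candidates that require interpenetrating bones, disarticulation, or departures far beyond plausible variation. Those with departures comparable to specimen variation will remain, labelled with their excess in degrees. Retention will not be presented as evidence that the animal used a gait.

**Final estimates.** Stride length and moment arms will be calculated under the measured limits and under limits widened by the between-specimen departures. The museum will receive both ranges, with the candidates nearest to living poses highlighted. Any conclusion that changes between the two will be reported as unresolved.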